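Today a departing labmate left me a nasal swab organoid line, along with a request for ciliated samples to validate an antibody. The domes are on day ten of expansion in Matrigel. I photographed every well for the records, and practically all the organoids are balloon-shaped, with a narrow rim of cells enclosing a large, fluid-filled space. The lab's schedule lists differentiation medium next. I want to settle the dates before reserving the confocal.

The source gives me a moment's pause. Most organoids from nasal swabs finish expansion as solid clumps, and since their cilia form on the inside, they can show hardly any beating after differentiation. For such cultures I would spend four days enlarging the lumens in Advanced DMEM/F-12 with no growth factors. That remedy has only qualitative support and a mixed record in other hands, so I would run a directly switched well next to it.

My photographs answer the question, though. This line already has large lumens in every well. The space that the extra step would create is there, and I have no reason to add four days.

I will keep the schedule and start complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, with 10 µM DAPT this afternoon. The medium gets changed every other day. From six to ten days in, I will examine the inner rims at about 400× and record what proportion of all the organoids beat. I can reserve the confocal for the following week and use acetylated tubulin to confirm the cilia.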